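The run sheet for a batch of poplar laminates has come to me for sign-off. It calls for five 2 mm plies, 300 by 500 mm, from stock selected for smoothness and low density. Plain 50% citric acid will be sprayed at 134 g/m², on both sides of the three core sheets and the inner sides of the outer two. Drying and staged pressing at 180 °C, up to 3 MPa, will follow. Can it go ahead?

Patchy uptake would be the standard query, but smooth, light veneer is just what absorbs evenly. I'm less comfortable that the sheet reads like a glue procedure with a different chemical written in. A reagent that gets a material to bond through its own polymers is doing another job, and I can't assume that two coats make a safer joint than one.

Counting up, I find eight sprayed faces for four joints, so treated wood always meets treated wood. That is the arrangement in which poplar delaminates badly. I can't say whether the doubled amount or its position does the harm, but signing could cost us the batch either way.

I'll send it back with four sprayed faces, one per joint, each pressed against untreated wood. Sheets one to four, counting upward, will get 20.1 g of solution on top only, and sheet five will get none. I'll add instructions to mark those faces before the six hours at 60 °C, and to confirm that every mark points up before the press closes.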